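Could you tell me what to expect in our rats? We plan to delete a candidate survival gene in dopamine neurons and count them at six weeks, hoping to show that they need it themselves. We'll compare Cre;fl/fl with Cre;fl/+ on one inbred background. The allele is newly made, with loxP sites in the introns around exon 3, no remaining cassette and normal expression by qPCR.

Strain differences would be most people's concern, but your single inbred background covers that. I notice instead that your narrow intervention comes bundled with a broad one, and the effects of broad changes are easily mistaken for precise ones. Biochemists meet this when withdrawing calcium halts a transporter in lipid vesicles. It looks like a calcium switch, but probably the membranes just need divalent ions.

Your broad change is having both alleles modified in every cell. You may see fewer neurons because they need the gene, or because the insertions impair it in glia or elsewhere. The second outcome would look exactly like the one you hope for.

Mouse alleles can be close to null without Cre while meeting all three of your design and expression criteria, possibly through faulty RNA processing. I can't predict that for your rat, so add Cre-negative fl/fl and fl/+ littermates. Count their neurons at six weeks, and stain for protein earlier, before any loss. With a sound allele, those groups should match. If Cre-negative homozygotes instead resemble your mutants, report a constitutive loss of function whose site of action is unresolved.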